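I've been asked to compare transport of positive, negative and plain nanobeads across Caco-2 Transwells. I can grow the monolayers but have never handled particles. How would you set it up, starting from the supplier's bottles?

I'd use fluorescent polystyrene beads of one size, 50 to 100 nm, and first check that they stay dispersed in your medium, since clumping can masquerade as a charge effect.

- Check the bottles for azide or surfactant and dialyse if needed. Refrigerate, but never freeze. A 1% stock is 10 mg/mL.
- Vortex, dilute to 1 mg/mL in sterile water and check size by dynamic light scattering. If clumped, bath sonicate for five minutes. Just before dosing, mix into serum, then add phenol red-free medium to give 50 µg/mL and 10% serum. Start with vortexing alone here, since sonicating in medium can clump positive (aminated) beads. Recheck size at 0 and 24 h.
- Grow monolayers for 21 days on 12-well inserts with 1 µm pores. Using 3 µm reduces bead trapping, but cells can migrate through.
- Dose triplicates with 0.5 mL apically and 1.5 mL of bead-free medium below. Sample at 2, 4 and 24 h, replacing the volume.
- Include vehicle controls and cell-free inserts for each bead, since filters can retain many of them. Check TEER before and after, then Lucifer yellow, as positive beads can damage the barrier. Red beads avoid spectral overlap.
- Read both compartments, washes and cell lysate against separate standards for each bead in matching liquid.

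Expect little transport, often below 1%. Leached dye can account for that much, so spin some basolateral medium through a centrifugal ultrafilter: fluorescence that passes through isn't beads. If transport is undetectable, compare uptake by confocal.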